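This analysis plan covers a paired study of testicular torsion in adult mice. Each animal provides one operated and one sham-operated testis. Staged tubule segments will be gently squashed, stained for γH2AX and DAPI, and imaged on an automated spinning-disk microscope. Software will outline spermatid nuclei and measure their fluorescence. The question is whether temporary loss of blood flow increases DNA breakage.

**Specificity.** Automated outlines could include antibody bound to the adjacent acrosome. Such cross-reactivity remains unverified, with inconsistent observations between laboratories in round spermatids, so we will assess it locally. Neither primary omission nor sex-body staining can detect it. All preparations will include peanut agglutinin at 5 µg/mL, with single-stain controls and sequential imaging every 0.3 µm.

**Regions.** Normal tubules will be examined in unprojected planes. Only stages where γH2AX tracks the acrosome will have an acrosome mask, enlarged by measured lateral and axial blur, removed from the nuclear volume.

**Outcomes.** Round cells will be positive if that volume contains a focus spanning two planes, initially at twice nucleoplasmic background, subject to calibration on untreated and irradiated material. Elongating cells will contribute background-corrected mean intensity. Within-mouse comparisons will be step-matched because γH2AX occurs naturally around steps 9–12.

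**Robustness.** Masked analyses will be repeated unmasked and with broader margins, reporting discarded volume and unscorable cells by side. Any difference will require confirmation by an independent antibody and TUNEL.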